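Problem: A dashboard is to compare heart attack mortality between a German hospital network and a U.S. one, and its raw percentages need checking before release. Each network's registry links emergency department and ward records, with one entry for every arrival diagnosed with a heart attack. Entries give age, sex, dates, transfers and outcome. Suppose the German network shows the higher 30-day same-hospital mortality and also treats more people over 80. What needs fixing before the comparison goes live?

A hasty release of the raw percentages would present an age difference as a difference between networks. Older patients die more often after a heart attack, so the figures need standardizing.

A German excess should also prompt a check on where the records begin. When a comparison uses inpatient files alone, U.S. patients who die in the emergency department before admission are missing, while their German counterparts are counted. That lowers the U.S. rate and calls for a correction.

These registries, however, cover every arrival. A patient who dies twenty minutes after reaching either network is already both a case and a death. Adding emergency department deaths would count such patients twice, and excluding same-day stays would discard valid early deaths for no gain. The ordinary calculation applies.

1. Select cases using the same diagnosis definition and calendar period in both registries. Count a linked emergency visit and ward stay as one episode.
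2. Use the same transfer rules on both sides. Retain transferred inpatients, and leave out emergency patients who were sent onward or released alive without admission.
3. Let N be all remaining cases, including same-day stays and emergency department deaths. Let D be their deaths in the same hospital within 30 days.
4. Calculate D/N for each sex and 5-year age group in each network.
5. Multiply each rate by that group's share of the pooled patients, and sum the products within each network.
6. Divide the German total by the U.S. total, and attach a confidence interval.

If the gap disappears, age and sex account for it. If it persists, it still does not establish poorer care, because severity may differ and shorter stays leave less time for deaths to be observed. Release the standardized rates with all early deaths included, and display length of stay next to them.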